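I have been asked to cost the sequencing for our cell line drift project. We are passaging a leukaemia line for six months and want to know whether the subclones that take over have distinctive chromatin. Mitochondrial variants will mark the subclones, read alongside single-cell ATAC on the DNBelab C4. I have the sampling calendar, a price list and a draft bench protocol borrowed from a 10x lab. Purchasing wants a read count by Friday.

The calculation itself is short. Mapped pairs per cell equal target depth times mitochondrial genome length, divided by the product of mtDNA fraction, usable bases per pair and nonduplicate fraction.

But which mtDNA fraction do I enter? The borrowed draft uses formaldehyde, and on C4 that probably means a tenth to a fifth. Cold methanol should give nearer two thirds in a cell line, with better transcription start site enrichment too. Other things being equal, keeping formaldehyde would cost roughly four times the reads for equal mitochondrial depth. Crosslinks may stall the polymerase after encapsulation, though that is unproven.

So I will amend the protocol before requesting a quote. Washed cells will go into 1 mL of precooled absolute methanol for 10 minutes on ice, followed by a cold PBS wash and permeabilization with 0.1% NP-40.

Those expected yields rest on little evidence, so Friday's order should cover only a pilot. I will align it with nuclear mtDNA copies masked, measure all three denominator terms, and check that the final budget leaves each cell several thousand unique nuclear fragments.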